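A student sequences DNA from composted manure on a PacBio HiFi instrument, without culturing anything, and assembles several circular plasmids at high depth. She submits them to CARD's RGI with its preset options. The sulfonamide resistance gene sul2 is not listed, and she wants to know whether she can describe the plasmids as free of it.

**Do accurate, closed assemblies make this negative reliable?**

No. RGI's bitscore cutoffs can relegate a nearly identical, full-length variant to Loose, which the presets hide, regardless of sequencing quality.

**How should she search?**

She should add `--include_loose` and judge hits by identity and coverage. Unvalidated starting limits are at least 80% identity and 80–120% of reference length, with most of the reference aligned.

**What settles the call?**

She should cross-check every plasmid with ResFinder, allowing imperfect matches and aligning disputed genes directly. If neither tool supports sul2, she reports "not detected", stating versions and thresholds.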